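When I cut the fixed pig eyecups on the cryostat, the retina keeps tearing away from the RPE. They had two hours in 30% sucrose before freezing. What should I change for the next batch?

Give them much longer in sucrose. Two hours is too short for a pig eyecup, and poorly protected tissue splits readily at the weak junction between retina and RPE. Use 10% and 20% at 4°C for a few hours each, then 30% overnight or until the tissue sinks, which may take two days. The gradual steps also limit osmotic shrinkage.

Gently trim away as much vitreous as you can without pulling on the retina. After the sucrose, cut pieces 5 to 8 mm wide with a single downward stroke of a fresh razor. Soak them for an hour or two in equal parts 30% sucrose and OCT compound, embed in fresh OCT, and freeze in isopentane chilled on dry ice.

Cut at 14 to 16 µm and about −20°C with a new blade, collecting on charged slides. If it tears, rotate the block so the blade doesn't drive tough sclera into the retina. Dry the slides for an hour before staining.

Check the tissue under a dissecting microscope before embedding. If the retina has already lifted, the trouble is earlier, so shorten the time from death to fixation and handle only the sclera. If it is attached but still tears on cutting, use tape transfer, which may also rescue your existing blocks.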